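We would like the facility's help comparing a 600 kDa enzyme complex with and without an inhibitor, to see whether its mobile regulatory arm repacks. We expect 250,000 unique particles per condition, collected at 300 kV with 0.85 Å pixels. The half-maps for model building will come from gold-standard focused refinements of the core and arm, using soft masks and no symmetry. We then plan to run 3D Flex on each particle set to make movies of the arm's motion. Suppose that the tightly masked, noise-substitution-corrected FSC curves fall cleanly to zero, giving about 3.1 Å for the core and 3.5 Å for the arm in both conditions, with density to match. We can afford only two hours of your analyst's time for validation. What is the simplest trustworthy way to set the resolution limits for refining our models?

The straightforward choice is to refine each model to the FSC 0.143 limit of its own focused half-maps, so the question is whether anything here makes those limits misleading.

A tight mask can inflate correlation, but noise substitution corrects for that, and your curves fall cleanly to zero. Duplicates could compromise half-set independence, but your particles are unique and the refinements are gold-standard. Symmetry artefacts don't arise because you impose none.

3D Flex would be a concern if its reconstructions supplied your maps or resolution figures, since its deformation model is learned across the particle set. In your plan it comes afterwards and only makes movies, so it cannot affect the half-maps used for building.

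The mobile arm could be worse resolved than a whole-complex figure implies, but you have refined and measured it separately. Severe preferred orientation or overfitting would show as streaked or uninterpretable features, whereas you stipulate density that matches the numbers. Peripheral loops may still be weaker, which B factors and ordinary building judgement accommodate. Finally, unequal map quality could masquerade as repacking, but each region reaches the same resolution in both conditions.

Use the corrected gold-standard FSC at 0.143 as it stands, refining against the corresponding focused maps to about 3.1 Å for the core and 3.5 Å for the arm, with and without inhibitor. On the facts you give, I am highly confident that these limits are appropriate, and reading them from the existing jobs should take our analyst well under your two hours.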